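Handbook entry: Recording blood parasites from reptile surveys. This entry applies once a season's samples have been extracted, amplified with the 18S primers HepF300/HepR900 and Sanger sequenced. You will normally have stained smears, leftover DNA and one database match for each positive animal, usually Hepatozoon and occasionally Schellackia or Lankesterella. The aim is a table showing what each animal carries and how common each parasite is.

1. Enter every Schellackia or Lankesterella read as "that genus present, Hepatozoon undetermined." Although designed for Hepatozoon, these primers favor those eimeriorinids in mixed infections, so even a flawless trace can conceal it.

2. Retest those animals with hemogregarine-specific primers, such as the HEMO pair, or melt-curve qPCR. Repeating the original PCR repeats its bias. Use blood DNA, because tail tissue misses more infections.

3. If using qPCR, calibrate melt peaks with controls and sequence any second product, because temperature alone does not prove identity.

4. Examine the smears. Gamonts establish hemogregarine infection, but light infections escape microscopy, so "not detected" requires a negative independent molecular test.

5. Accept any verified positive, since each method misses some. With P positive and U unresolved among N animals, report detected prevalence from P/N to (P+U)/N, which keeps unknowns from becoming negatives.

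6. Screen everyone by qPCR when possible, because light infections probably cause more misses than masking does.

7. Test known mixtures if co-infection is central, because evidence for the bias is limited and its strength is unmeasured.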